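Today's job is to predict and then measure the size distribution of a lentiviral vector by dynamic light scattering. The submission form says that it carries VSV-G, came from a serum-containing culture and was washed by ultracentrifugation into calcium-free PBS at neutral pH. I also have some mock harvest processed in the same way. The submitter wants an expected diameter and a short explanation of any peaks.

The wash is the detail that matters, because it leaves plenty of virus with very little serum protein. Under those conditions the virions can adhere to one another, and their negative charge does not prevent it. I will therefore predict a main peak around 400-500 nm with some free particles. Quoting the single-virion diameter could put me out by three- to fivefold. Envelope glycans may be responsible, though that is less certain than the clustering.

I will first read the unfiltered vector, buffer and mock with identical optical settings. Next I will add back serum in steps at several vector dilutions, holding pH under 7.4. Varying both matters because dispersal depends on how much serum each virion has. I expect intensity to move from the large peak toward 60-100 nm.

Serum has its own aggregates in that region, so I need serum blanks and an independent check. If the treated sample keeps its scattering through a 0.2 µm filter while the untreated one loses its large peak, I will report reversible vector clusters.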